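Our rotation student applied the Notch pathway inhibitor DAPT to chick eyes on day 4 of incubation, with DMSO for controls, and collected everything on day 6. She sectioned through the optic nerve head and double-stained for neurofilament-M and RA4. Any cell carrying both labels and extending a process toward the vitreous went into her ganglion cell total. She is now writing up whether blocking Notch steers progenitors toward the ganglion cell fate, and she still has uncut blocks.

Her totals cannot settle a question about fate. Both antigens are expressed for a time by developing amacrine, horizontal, bipolar and photoreceptor cells as well as ganglion cells. If DAPT simply pushes more progenitors to become neurons, her count could rise with no preference for any class. Requiring both labels adds little, since nearly all RA4-positive cells contain neurofilament-M. Nor does an inward process identify the cell, because amacrine and horizontal precursors take the same route.

I would repeat the analysis from the uncut blocks.

1. Pair embryos by Hamburger–Hamilton stage, since day 6 covers stages 27–31 and labeling shifts considerably across them.
2. Collect 10 µm sections at one consistent site 50–600 µm from the nerve head. The center matures before the periphery.
3. Label with DAPI, mouse anti-Islet1 starting at 1:50, and rabbit anti-Prox1 at 1:5,000.
4. Using thin confocal planes, count nuclei with Islet1 but no Prox1 from the ventricular to the vitreal surface. This change matters most.
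5. Remove cells expressing choline acetyltransferase, or cross-check with Brn3a. Cholinergic amacrine cells emerge around day 6 with the same Islet1 and Prox1 profile, and DAPT may bring them forward.
6. In both DAPT and DMSO eyes, check that Islet1 avoids AP2α-positive cells and largely agrees with Hu C/D. Cholinergic cells lack AP2α, so step 5 remains necessary.
7. For two mouse primaries, first detect Islet1 at roughly 1:5,000 by tyramide amplification, then add the second normally. Include a control showing that the regular secondary misses the dilute Islet1.

The new counts will be estimates, because the markers were assigned by colocalization without tracing lineages. The cholinergic share is unknown, though her own co-stain will indicate it. She can describe her original totals only as a mixture of neuronal precursors and young neurons.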